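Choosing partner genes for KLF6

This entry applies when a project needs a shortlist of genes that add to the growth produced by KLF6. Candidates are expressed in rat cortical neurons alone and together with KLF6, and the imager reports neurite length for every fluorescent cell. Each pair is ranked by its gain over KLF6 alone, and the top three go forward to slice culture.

1. Express KLF6 untagged, stop codon intact, and label cells with a separate EGFP plasmid at one part reporter to four parts test DNA. The convenient KLF6-2A-mCherry format can forfeit most of KLF6's effect, although VP16-KLF7 tolerates it. Every ranking would then rest on a weakened reference.
2. Use one CMV backbone throughout, with EBFP as control and filler, so that gene doses and total DNA match.
3. Stain green cells for KLF6 and the partner, adjusting the mixture if overlap is poor. Two plasmids usually coincide in about nine cells out of ten, but a third needs checking.
4. Use pups about seven days old, because slower baseline growth makes gains easier to see.
5. At two to three days, trace βIII-tubulin in at least 200 green neurons per condition. Compare culture means across at least three litters, since cells sharing a culture are not independent.
6. Repeat tagged negatives untagged before discarding them. Admit a linked construct only when mean lengths give (linked − control)/(untagged − control) near one. Evidence for the penalty is limited to one configuration, so constructs already validated for function can stay.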